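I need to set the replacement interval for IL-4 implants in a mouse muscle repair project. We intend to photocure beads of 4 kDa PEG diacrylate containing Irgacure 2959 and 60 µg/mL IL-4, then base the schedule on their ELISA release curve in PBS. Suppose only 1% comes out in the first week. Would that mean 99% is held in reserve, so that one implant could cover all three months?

The usual first move is to subtract release from load and extrapolate, but don't count on that reserve. Such low recovery is typical of dilute IL-4 cured this way, and radicals probably damage some of it.

Pilot your actual dose and measure released activity. Compare untreated IL-4 solution with solutions given light, initiator or both, and track a dilute spike through collection and storage. If curing or the gel is implicated, try soaking washed blank beads, testing both versions in the same medium. Set the interval from measured active output, confirmed in vivo.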